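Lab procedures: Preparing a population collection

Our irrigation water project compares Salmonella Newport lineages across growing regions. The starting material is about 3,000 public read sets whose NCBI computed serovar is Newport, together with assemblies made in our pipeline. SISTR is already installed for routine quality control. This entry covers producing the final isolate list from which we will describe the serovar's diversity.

Taking the download as it stands could turn a neighbouring serovar into a supposed Newport lineage. A quick look at SISTR's core genome MLST (cgMLST) label may reinforce the mistake, because a relative with different flagellin can still have Newport as its nearest reference.

1. Type the whole collection afresh with SeqSero2, with bettercallsal on reads, and with SISTR on assemblies. Never skip SeqSero2 because NCBI already ran it. Its answers can change between pipelines, for reasons that remain uncertain.

2. Preserve the stored name beside the new results, splitting SISTR into antigen, cgMLST and overall fields. A consensus would conceal the conflicts.

3. Divide matches by isolates compared for each pair of fields. Organise mismatches by replacement serovar and antigen, keeping partial formulas apart. A recurring replacement identifies a group to investigate. A few percent may conflict, but that expectation has a narrow basis, so use your own count.

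4. Hold back samples with several bettercallsal serovars and SISTR warnings. Their formulas may combine O and H antigens from different strains.

5. Obtain references for each replacement serovar, ideally typed at the bench, to anchor the comparisons.

6. Infer a tree from the contested locus, including disputed isolates, agreed Newport and references. Choose fliC or fljB for flagellar differences and rfb for O differences. This examines the genes behind the name.

7. Make separate clusterings of cgMLST alleles and pangenome content. Both can reveal divisions that a nearest-reference label or seven-gene MLST hides.

8. Drop or rename a group when fresh calls, the locus tree and the clusterings concur against Newport, even over a dissenting cgMLST label. If only overall similarity suggests another name, record it as unresolved. A serovar can contain distant lineages.

9. Calculate diversity both including and omitting unresolved groups to show their influence, and seek antisera confirmation of representatives. Present tool comparisons as concordance, since bettercallsal takes its reference names from NCBI. Acknowledge that Newport stored under other names is absent.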